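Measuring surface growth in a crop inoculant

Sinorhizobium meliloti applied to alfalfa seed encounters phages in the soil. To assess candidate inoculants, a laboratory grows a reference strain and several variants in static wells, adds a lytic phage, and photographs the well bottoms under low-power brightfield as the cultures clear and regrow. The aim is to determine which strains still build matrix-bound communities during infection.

Darkness alone does not demonstrate matrix. In a lysing culture, strains with little matrix may form large aggregates absent from the reference, so an inclusive threshold can reward the poorest biofilm formers. The evidence comes from a single phage and a different bacterium, and a control must establish whether it applies here.

Grow a matrix-null derivative beside the candidates for the entire experiment, both with and without phage. Because this species makes more than one exopolysaccharide, several synthesis pathways may need to be disabled. Uninfected cultures alone may never reveal the aggregates.

Segment all images identically and compare object areas in the infected null with those in the reference. Select a maximum area that excludes aggregates and retains mature colonies, then apply it throughout. Biomass is the summed inverted intensity of retained objects, with aggregates recorded separately.

In wells withheld from calibration, the null should approach zero and real colonies should persist. Try neighboring cutoffs and confirm the ranking by matrix staining. Continuous films or overlapping sizes call for matrix labeling in place of the filter.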